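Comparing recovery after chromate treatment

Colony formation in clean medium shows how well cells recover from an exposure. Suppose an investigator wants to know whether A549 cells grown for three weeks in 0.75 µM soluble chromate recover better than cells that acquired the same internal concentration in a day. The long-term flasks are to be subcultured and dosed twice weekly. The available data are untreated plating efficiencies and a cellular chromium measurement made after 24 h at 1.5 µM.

A cellular chromium reading reflects the history of uptake and dilution in a flask. Chromate enters cells and is trapped as Cr(III), while growth and division spread it through more cell volume. If uptake stayed constant and cells doubled daily, the level would approach twice its 24 h value. In repeatedly passaged A549 cultures, it can instead settle at around a third of that value, despite fresh doses and reduced growth. Crowding, medium depletion and adaptation are possible contributors, but none is established.

An acute dose based on the projected rise could thus overload the comparison cells roughly sixfold, making the long-term cells appear tolerant. The remedy is to let a measured chronic burden set the acute dose.

1. Run a two-week chronic pilot, with weekly assays to confirm a stable level. Standardise the density at harvest, the volume of medium and the delay after dosing.
2. Position the standards by expecting cellular concentrations of roughly 60–100 times the medium level for chronic cells and about 260 times for one-day cells. Convert these to digest concentrations.
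3. Divide each chromium amount by the product of cell number and mean cell volume, then subtract untreated background.
4. Calculate the trial dose as 1.5 µM × chronic burden / acute test burden. The planning ratios suggest roughly 0.25 µM.
5. Expose cells for a day to 0.1, 0.25, 0.4 and 0.75 µM at the chronic harvest density, and interpolate. This step matters because low-dose proportionality is uncertain and equal density may reduce the difference.
6. Verify the burdens in sister cultures when plating for colonies. Look for peaks by sampling a day after a feed and just before the next, and test spent medium for depletion.
7. Divide each arm's plating efficiency by that of its own untreated control, and compare the surviving fractions.

The planning ratios have a narrow evidence base and serve only to position the pilot. Do not assume that they apply to other lines, nondividing cells, particulate chromates, other metals or different feeding schedules.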